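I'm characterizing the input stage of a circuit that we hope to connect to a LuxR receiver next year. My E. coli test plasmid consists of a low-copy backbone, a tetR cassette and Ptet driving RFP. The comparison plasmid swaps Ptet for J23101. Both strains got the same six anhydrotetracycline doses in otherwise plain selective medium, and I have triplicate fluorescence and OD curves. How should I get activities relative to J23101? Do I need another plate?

You can use the plate you have. Treating the reference like the induced sample can mislead when it gives those cells both LuxR and its inducer, AHL. That pair can repress J23101 and make the test promoter look too strong. Your present strains use TetR and anhydrotetracycline, with neither LuxR nor AHL, so this is no reason to change your design.

1. Subtract the fluorescence and OD backgrounds from each well.
2. Identify exponential growth and average S = (dF/dt)/OD over that interval.
3. Look over the reference rates and growth curves, as you would in any induction experiment.
4. Divide the test strain's S by the matching reference's S to obtain Relative Promoter Units.
5. Plot the ratios against dose with the replicate variation, and state how the reference was treated.

Keep the tetR cassette in both strains, since it matches their expression burden. Revisit the reference when you add the receiver, because J23101 cells carrying LuxR should then get solvent without AHL. For the current circuit, your matched comparison is appropriate.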